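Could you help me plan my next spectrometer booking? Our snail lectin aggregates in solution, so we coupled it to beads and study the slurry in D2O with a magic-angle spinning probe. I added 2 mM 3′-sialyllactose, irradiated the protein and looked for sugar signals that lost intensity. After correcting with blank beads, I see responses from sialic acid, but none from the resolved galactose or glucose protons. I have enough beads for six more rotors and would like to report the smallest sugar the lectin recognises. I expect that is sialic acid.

Spend those rotors testing sialic acid without its neighbour and with a different linkage. Your spectrum cannot yet show that it suffices.

On beads, as in solution, saturation transfer difference (STD) reports nonexchangeable protons within about 5 Å of protein protons. Hydroxyl hydrogen bonds are not directly seen in D2O. Galactose can bind through O4 and C6, where the nearby protons overlap in the spectrum, while H1 and even H3 at the linkage stay silent. Such a residue can provide roughly a third of the interface and be needed for detectable binding.

1. Prepare separate rotors with 3′-sialyllactose, 6′-sialyllactose and the sialic acid glycoside 2-O-methyl-α-Neu5Ac, each at 2 mM. Match the bead batch, loading and buffer.
2. Record each with 2 s saturation at 285–288 K and the same spinning rate. Run blank beads for every ligand.
3. Calculate STD = (Ioff − Ion)/Ioff from the intensities with irradiation off and on the protein resonance. Mark overlapped protons as undetermined.
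4. Consider a fourth rotor containing both isomers, distinguished by their Neu5Ac equatorial H3 shifts. The 3′ compound confirms that those beads are active, while your separate 6′ sample checks whether competition hides binding.
5. Read the three results together. If all bind, sialic acid suffices, though affinities may differ. If only the 3′ compound binds, galactose and its linkage probably matter. If only the 6′ compound fails, suspect a clash. If only the glycoside fails, suspect extra contacts that tolerate either linkage.
6. Use the remaining beads for competition experiments to check your conclusion.

How often silent neighbours matter is unknown, so your expectation may prove right. Report any negative as no detectable binding at 2 mM. A tight, slowly released ligand can also be silent, and excluding that takes another assay.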